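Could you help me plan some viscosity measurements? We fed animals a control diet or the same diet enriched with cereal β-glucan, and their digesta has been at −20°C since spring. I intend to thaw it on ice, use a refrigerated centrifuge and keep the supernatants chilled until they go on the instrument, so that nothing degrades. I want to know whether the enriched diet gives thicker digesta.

Add a heated measurement, because an entirely cold workflow could miss the whole effect. After frozen storage, β-glucan samples can read just like controls, yet become ten to over a hundred times thicker with heat. Aggregation during freezing is the likely explanation, though it has not been demonstrated.

Mix each thawed sample and clarify it for 10 minutes at 12,000 × g. Put the supernatant into two tubes. Cap one tightly, give it 10 minutes at 80°C, mix it and let it cool. Measure it alongside its unheated partner, for example at 20°C and 129 s⁻¹, using a cone with enough range.

Put your controls through all of this as well. Expect them to thicken about twofold, a rise you would otherwise credit to the diet. Your estimate is the heated enriched value minus the heated control value, with the unheated values reported beside it.

Call the result recoverable thickening capacity. To learn how closely it reflects the gut, measure some new samples fresh and again after freezing and heating.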